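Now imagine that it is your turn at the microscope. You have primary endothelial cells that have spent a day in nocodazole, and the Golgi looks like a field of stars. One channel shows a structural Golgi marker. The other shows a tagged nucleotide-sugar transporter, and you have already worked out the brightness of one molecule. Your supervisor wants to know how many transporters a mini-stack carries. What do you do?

Most of you would average the dots. But something like half of those dots may be two stacks sitting together. Picture one single and one pair. You have three stacks' worth of transporter, and you divide by two. If the stacks are alike, you have just overshot by 50 percent.

So let length tell you what to divide by. Outline the dots in the structural channel, without cutting pairs apart, and deconvolve so that blur doesn't fool you. One stack runs about 0.6 micrometers, though you should measure that in your cells if you can. Divide each dot's length by that unit and round to the nearest whole number, never going below one. Add those numbers across the cell. Next, subtract background, add up the transporters in the same dots, and divide by your stack total.

Please don't memorize one half as a constant. It rests on limited evidence, and labs disagree. Find your own fraction, ask whether the long dots are twice as bright, and look at a few by super-resolution microscopy.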